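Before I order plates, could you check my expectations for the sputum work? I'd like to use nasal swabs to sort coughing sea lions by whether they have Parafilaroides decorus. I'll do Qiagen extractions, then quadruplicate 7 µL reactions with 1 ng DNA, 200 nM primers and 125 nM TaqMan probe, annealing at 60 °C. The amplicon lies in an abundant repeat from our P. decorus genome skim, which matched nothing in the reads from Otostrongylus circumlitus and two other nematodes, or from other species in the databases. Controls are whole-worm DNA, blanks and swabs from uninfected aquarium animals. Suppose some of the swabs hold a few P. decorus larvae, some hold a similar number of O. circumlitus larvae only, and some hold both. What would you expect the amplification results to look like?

The target must pass from larva to extract and then into a 1 ng aliquot dominated by host and bacterial DNA. Larvae left on the swab or protected by their cuticle would contribute little, although thorough proteinase K digestion of the swab material normally releases ample DNA.

Dilution is the next loss. As a rough estimate, a few larvae supply a few hundred picograms of DNA. If the extract contains a microgram in total, each reaction receives a thousandth of that, or about one to a few worm genomes. This would be marginal for a single-copy gene, but an abundant repeat should supply hundreds or thousands of targets, leaving room for even a tenfold extraction loss.

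At amplification, O. circumlitus DNA could give a false signal if it carried sites for both primers and the probe. A skim can miss rare sequences, but a repeat abundant enough to rival the intended signal should have appeared in its reads. Such repeats also diverge quickly between genera, so meaningful cross-reaction is unlikely. In mixed swabs, the second worm merely adds a little background DNA.

Swabs containing P. decorus should therefore amplify in all four wells, at roughly the mid-twenties to low thirties in cycle number and later than 1 ng of whole-worm DNA. Mixed swabs should look much the same. Swabs with only O. circumlitus should stay flat, like the blanks and uninfected controls. The assay should sort these swabs by the presence of P. decorus, without distinguishing single from mixed infections.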